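Counting granulosa cells tells embryologists how ovarian a fetal mouse gonad has become. They look for the protein Foxl2 without Sox9, but during sex reversal another population, supporting-like cells, can share that profile and swell the count.

Immunologists count helper T cells by CD4, which mouse B cells lack. In rat spleen, most marginal zone B cells carry it too. Both markers are trusted beyond the conditions that earned the trust.

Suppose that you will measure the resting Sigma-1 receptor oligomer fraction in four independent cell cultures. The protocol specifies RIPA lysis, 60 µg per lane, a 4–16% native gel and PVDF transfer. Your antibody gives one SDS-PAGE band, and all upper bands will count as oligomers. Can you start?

This plan also borrows specificity from elsewhere, which lets unexamined material join the count.

| Part | Gonad | Spleen | Blot |
|---|---|---|---|
| Identifier | Foxl2 without Sox9 | CD4 | Antibody |
| New setting | Sex reversal | Rat | Native gel |
| Intruder | Supporting-like cells | B cells | Unknown |
| Overestimate | Granulosa cells | T cells | Oligomers |

The table matches reasoning, and implies no shared mechanism. You must learn separately that heavy native loads can give a strong top band that persists in knockouts and fades at lighter loads. Regard it as probably non-specific.

Before starting, add knockout lanes and a 25 µg comparison, remembering that fading alone proves nothing. Give intact cells 2 µM BD-1047 for three hours, since this antagonist should shift lower (protomer) signal into the middle (oligomer) region. Once both prove knockout-sensitive, report middle/(middle + lower).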